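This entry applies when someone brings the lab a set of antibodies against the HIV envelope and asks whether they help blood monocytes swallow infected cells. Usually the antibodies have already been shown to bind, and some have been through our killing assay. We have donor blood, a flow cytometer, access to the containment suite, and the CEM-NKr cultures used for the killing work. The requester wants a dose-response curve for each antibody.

1. **Make primary CD4+ T cells your targets.** This choice matters most. Killing requires only contact, but phagocytosis requires the monocyte to enclose its target. CEM-NKr cells are larger than monocytes, which is probably why they can give background readings even with active antibodies. Primary T cells are smaller.
2. **Prepare them ahead.** Purify by negative selection, activate with phytohemagglutinin for 48 hours, and use three to four days after infection. A culture with 10–40% of viable cells p24-positive supplies enough infected targets.
3. **Coat the targets.** Incubate 30,000 per well with antibody at 0.05–1 µg/mL for 30 minutes at 37°C. Include matched irrelevant isotype wells to measure nonspecific uptake, and no-antibody wells for gating.
4. **Add 90,000 dye-labeled monocytes for three hours.** The dye identifies effectors, and the wait matters because specific uptake may take two hours to appear. IgA needs CD89, so do not substitute THP-1 cells without checking for it.
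5. **Wash, stain surface CD3, fix, permeabilize, and stain p24.** This order restricts the CD3 stain to targets that remain outside.
6. **Set the p24 gate on the no-antibody wells and subtract background.** Specific phagocytosis is the percentage of dye-positive cells that are p24-positive with test antibody, minus that percentage with irrelevant antibody.
7. **Confirm ingestion.** Positive monocytes should lack surface CD3, which marks attached T cells. Imaging helps separate whole cells from virions and fragments.
8. **Pilot the doses and timing before running a full set.** The evidence behind this entry is limited, size is an unproven explanation, and other labs report mixed results. If you need a line, test it beside primary targets before accepting any negative. Bead uptake cannot replace that check, since it does not show that a cell can be engulfed.

Killing assays and bead assays need no change of target.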